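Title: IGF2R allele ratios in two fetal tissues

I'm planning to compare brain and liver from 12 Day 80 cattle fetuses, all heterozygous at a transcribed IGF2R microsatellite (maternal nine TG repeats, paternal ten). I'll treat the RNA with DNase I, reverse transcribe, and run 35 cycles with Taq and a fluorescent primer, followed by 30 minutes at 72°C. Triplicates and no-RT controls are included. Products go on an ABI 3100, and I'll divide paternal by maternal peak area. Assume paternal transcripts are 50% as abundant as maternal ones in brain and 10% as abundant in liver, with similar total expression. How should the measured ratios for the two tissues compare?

The starting paternal-to-maternal ratios are 0.50 in brain and 0.10 in liver, so the question is whether amplification or detection can erase a fivefold difference.

Thirty-five cycles will probably reach plateau. Roughly ten thousand starting templates would grow to a trillion copies in about 27 ideal doublings, approaching a typical primer supply. However, both alleles share primers and compete in the same tube, and they differ by only two bases, so they slow down together. Plateau removes information about total abundance while largely preserving the allele ratio. Even a 0.5% efficiency difference sustained over 30 cycles would shift the ratio by only about 15%, and similarly in both tissues.

Stutter matters because the alleles are one repeat apart. Its main direction is repeat loss, which moves paternal product into the maternal peak, while maternal stutter mostly falls at eight repeats. For tracts this short, a rough estimate is 5 to 15% backward stutter and 1 to 2% forward stutter. Using 10% and 1%, brain gives (0.50 + 0.01)/(1 + 0.05), or about 0.49, and liver gives (0.10 + 0.01)/(1 + 0.01), or about 0.11. Forward stutter would have to reach tens of percent to obscure the contrast. The long final extension also drives A addition towards completion, limiting split peaks.

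The detector can saturate, and clipping the larger maternal peak would inflate the ratio. That is visible as an off-scale peak and is corrected by dilution. A tenfold difference between peaks fits comfortably within the instrument's range, for example roughly 3,000 against 300 fluorescence units.

The measured ratio should therefore be clearly higher in brain, at about 0.45 to 0.50, than in liver, at about 0.10 to 0.12. The difference should be roughly four- to fivefold, with slight compression from stutter, correctly showing stronger paternal repression in liver.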